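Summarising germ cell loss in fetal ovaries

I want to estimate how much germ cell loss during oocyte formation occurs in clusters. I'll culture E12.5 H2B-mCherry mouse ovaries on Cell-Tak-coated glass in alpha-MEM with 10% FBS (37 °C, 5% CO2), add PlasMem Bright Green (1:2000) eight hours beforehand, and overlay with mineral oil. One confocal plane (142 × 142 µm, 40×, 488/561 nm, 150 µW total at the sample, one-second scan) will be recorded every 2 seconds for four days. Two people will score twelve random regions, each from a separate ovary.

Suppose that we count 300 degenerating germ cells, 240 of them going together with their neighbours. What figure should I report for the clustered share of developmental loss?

You shouldn't report a figure for developmental loss from this experiment. The count gives 240/300, or 80%, but that describes degeneration under illumination likely to be killing cells itself.

A power of 150 µW sounds gentle, and for an occasional image it would be. However, a scan every 2 seconds for four days makes 172,800 scans of the same plane, with the laser on half the time. That delivers about 26 J to 0.0002 cm², or roughly 130,000 J/cm², with almost no time for recovery. Exciting mCherry on chromatin and a dye in the membranes generates reactive oxygen species beside DNA and lipids, so substantial damage is likely at this dose.

That damage could also produce the very pattern you are scoring. Neighbouring cells share the same exposure, and germ cells within a cyst share cytoplasm through intercellular bridges, so injured cells may well die together. Twelve ovaries and two scorers cannot separate this from natural loss, because every region receives the same light.

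Instead, take a frame every 5 to 10 minutes at the lowest usable power. This cuts the dose at least 150- to 300-fold and should still capture degeneration unfolding over tens of minutes to hours. Then compare endpoint germ cell numbers and death staining with labelled, unimaged ovaries cultured alongside. If they agree, report the clustered share from those gentler recordings, with its variation between ovaries.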